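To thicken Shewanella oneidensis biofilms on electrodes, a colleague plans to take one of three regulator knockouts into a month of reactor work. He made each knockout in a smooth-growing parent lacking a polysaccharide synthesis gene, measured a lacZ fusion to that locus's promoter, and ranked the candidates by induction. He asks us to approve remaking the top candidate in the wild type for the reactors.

Hold the selection, because the ranking may not transfer. Blocking polysaccharide synthesis can create a regulator effect that almost disappears in matrix-producing cells, which the reactors will contain. Evidence for this is sparse, so check directly. Assay each knockout and its parent in both backgrounds together under biofilm conditions. Homogenize whole samples, using lysate protein throughout if clumps persist. Rank candidates by fold change and absolute increase in the intact background, then confirm that the leader actually builds more biofilm before committing a reactor.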